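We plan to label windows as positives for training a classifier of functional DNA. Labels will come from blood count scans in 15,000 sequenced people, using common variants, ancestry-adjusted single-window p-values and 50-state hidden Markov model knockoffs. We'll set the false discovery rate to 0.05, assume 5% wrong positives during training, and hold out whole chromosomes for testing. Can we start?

Overlap between linked training and test examples is the familiar danger, and holding out chromosomes removes it. What concerns me is taking an error rate from imitation data when each score can echo a correlated neighbour. If the imitations echo more faintly than the originals, errors get counted as discoveries.

For you, that would mean passenger windows near blood count variants being labelled functional more than 5% of the time, with the classifier trusting and learning from them.

Hidden Markov model knockoffs can indeed run over target with marginal p-values, probably through this imbalance, and 50 states and common variants don't make them safe. Replace them with five jointly generated sets of sequential regression knockoffs, which maintain control in simulation. Then validate the generator and score as a pair: create hundreds of traits from your own genotypes with realistic, known causal effects, and run the entire labelling procedure on each. Average the fraction of positives containing no causal variant, taking empty lists as zero. Keep your 5% assumption if that supports it, and otherwise train with the simulated rate.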